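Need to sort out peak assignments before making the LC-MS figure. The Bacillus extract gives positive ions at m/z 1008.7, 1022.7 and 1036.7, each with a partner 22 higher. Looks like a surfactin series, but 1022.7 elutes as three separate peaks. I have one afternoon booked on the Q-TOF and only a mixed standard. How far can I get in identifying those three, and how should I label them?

You can probably assign each peak's peptide variant and fatty acid length, but not chain branching or Leu versus Ile. Your ions fit [M+H]+ of C13, C14 and C15 surfactin, with sodium adducts 22 higher. The three peaks could be C14 branching isomers, or variants such as C15 with Val replacing Leu.

I'd spend the afternoon this way:

- Run a blank, the standard, the extract and a spiked extract on a shallow C18 gradient, starting with about 70 to 95% acetonitrile with 0.1% formic acid over 25 minutes.
- Target 1022.7 for MS/MS at roughly 25 to 45 eV, and 1044.7 at higher energy, since sodium adducts often give useful sequence ions.
- Compare fragments at each apex. An ion at 685.4 supports the usual peptide, whereas 671.4 suggests one lighter by a methylene, paired with a longer chain. You need the surrounding fragment series to locate the substitution.

Label them "surfactin isomers a, b and c, m/z 1022.7" in elution order, adding "putative C14 surfactin" or "putative C15 Val variant" where fragments support it. Accurate mass cannot separate these isomers, and coelution with a mixed standard doesn't establish branching, so leave out iso and anteiso. If the spectra are identical, keep the letters and say so in the legend.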